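Anything identified by silhouette gets counted along with whatever shares that silhouette. When viruses burst cultured bacteria, mutants unable to make biofilm matrix can still clump. Software that counts dark objects calls those clumps biofilm, hiding the defect, although the defining glue is absent.

Likewise, plant geminiviruses normally have two fused shells, but mutants unable to join them still yield pairs of separate shells. Counting pairs without inspecting the junction makes failed assembly look successful. Both counts skip the defining property.

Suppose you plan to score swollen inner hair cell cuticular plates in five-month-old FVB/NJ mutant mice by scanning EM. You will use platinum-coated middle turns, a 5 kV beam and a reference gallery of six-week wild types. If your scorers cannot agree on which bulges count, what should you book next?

Sharper surface pictures would still show only shape. The bulge is your dark clump, and the plate's interior is your uninspected junction. Here, though, the mimic makes health look like disease. For unknown reasons, wild-type FVB/NJ plates can enlarge and grow a small knob by about four months, despite good hearing. Your young gallery would then inflate the damage count.

The evidence comes from one colony, so bring us five-month wild types from yours, sampled at the same cochlear position, and reset your criteria on them. Then book transmission EM of radial sections for ambiguous bulges. A normal older plate stays dense and homogeneous, whereas a damaged one may be discontinuous or pushed to the cell border.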